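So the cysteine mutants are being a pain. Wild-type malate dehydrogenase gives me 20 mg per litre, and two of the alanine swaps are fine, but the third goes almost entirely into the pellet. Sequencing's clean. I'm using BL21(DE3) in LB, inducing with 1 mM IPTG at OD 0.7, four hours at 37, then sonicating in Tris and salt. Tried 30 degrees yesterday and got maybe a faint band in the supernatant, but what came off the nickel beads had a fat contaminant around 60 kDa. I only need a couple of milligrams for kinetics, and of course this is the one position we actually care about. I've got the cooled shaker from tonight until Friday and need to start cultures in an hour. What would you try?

Go colder with less IPTG. The 60 kDa band is probably GroEL holding poorly folded mutant.

1. Grow 2 litres to OD 0.5, cool to 16 to 18 degrees, and induce with 0.1 mM IPTG for 18 to 20 hours.
2. Lyse cold with 300 mM NaCl, 10% glycerol and 1 mM TCEP.
3. Use minimal resin, and wash with 5 mM ATP, 10 mM magnesium chloride and 50 mM KCl to release GroEL.
4. Gel filter and assay promptly beside wild type prepared identically. Check an empty-vector prep for host malate dehydrogenase activity.

If it's still insoluble, coexpress GroEL/GroES for a second run before Friday. Order serine and valine primers now as backup, since valine often suits a buried cysteine better.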